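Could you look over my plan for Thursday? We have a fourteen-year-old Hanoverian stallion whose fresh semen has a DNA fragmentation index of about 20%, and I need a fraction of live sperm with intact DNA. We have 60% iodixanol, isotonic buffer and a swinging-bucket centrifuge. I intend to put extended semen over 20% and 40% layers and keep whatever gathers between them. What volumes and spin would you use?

Add a 30% layer. Dead and fragmented sperm float on 40% alongside intact ones, so your interface would collect both. They separate at about 30% (1.163 g/ml).

Extend gel-free semen 1:1, then mix that 1:1 with your stock. Layer 2 ml each of 40% iodixanol, this mixture and 20% iodixanol, from the bottom up. Spin at 1,000 × g for 20 minutes at room temperature. Keep the 20%/30% interface, leaving the damaged cells on the cushion below. Evidence is limited and pregnancy rates are untested, so compare fragmentation and viability before and after.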